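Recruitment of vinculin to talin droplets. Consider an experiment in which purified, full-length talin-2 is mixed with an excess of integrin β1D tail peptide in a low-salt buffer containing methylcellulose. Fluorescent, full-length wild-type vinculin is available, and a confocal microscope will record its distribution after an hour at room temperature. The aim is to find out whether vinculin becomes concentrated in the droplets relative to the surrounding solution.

Use the wild-type vinculin, and compare its background-corrected fluorescence inside and outside the droplets at a fixed age. Mutations become necessary when vinculin alone must engage autoinhibited talin-2 and link it into a network. In that case, both of its head–tail contacts must be disrupted, by combining N773A/E775A with K944Q/R945Q/K1061Q. Here, however, the excess β1D peptide opens and condenses talin-2, and the resulting droplets can recruit unmodified vinculin. The experiment can therefore proceed as designed, with a ratio above one indicating enrichment.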